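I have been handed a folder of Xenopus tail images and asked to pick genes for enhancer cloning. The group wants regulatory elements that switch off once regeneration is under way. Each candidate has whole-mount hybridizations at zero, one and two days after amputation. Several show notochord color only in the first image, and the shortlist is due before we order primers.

Most people would begin by picking the genes that fade fastest. I would risk cloning enhancers that never switch off, because epithelium covers the cut within a day and reagents then struggle to reach the notochord. Faint transcripts could drop out of view for that reason alone.

So my shortlist needs a restain, with the healed tails setting the conditions. I'll try proteinase K at 10 µg/mL and room temperature, adjusting until I get internal signal with an undamaged blastema and wound covering. Digestion will last 15 minutes, each PBS wash with 0.2% Tween will last 10, and BM Purple with levamisole will stay on for around 24 hours unless the sense controls darken. Fresh cuts will go through both the old and new schedules as positives. Tails cut after fixation will tell me what was expressed beforehand.

The support for these times is narrow, and I can't assume that paler means less RNA. A candidate earns primers only if its signal also falls when I hybridize directly on sections.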